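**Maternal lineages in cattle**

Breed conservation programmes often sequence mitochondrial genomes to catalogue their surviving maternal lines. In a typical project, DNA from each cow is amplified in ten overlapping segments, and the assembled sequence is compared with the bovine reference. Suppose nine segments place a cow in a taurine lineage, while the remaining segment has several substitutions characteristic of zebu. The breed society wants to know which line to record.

Crossbreeding cannot explain this pattern, because mitochondrial DNA passes down the maternal line without recombining. A change of lineage at segment boundaries suggests that products from two animals were combined.

It is tempting to redo the zebu-like segment and accept the assembly if nothing changes. Yet that is exactly the result expected if the cow has zebu mitochondria and the other nine segments belong to a herdmate. This is the less common explanation, and its frequency is poorly known, so test it directly.

1. Return to the cow's original DNA, since stored amplicons retain any exchange.
2. Amplify and sequence the complete discordant segment with its overlaps, together with at least one taurine-looking segment that distinguishes the lineages. Check all ten if DNA is plentiful.
3. Assign each new sequence separately.

If both sides are now taurine, replace the discordant segment in full. If both are zebu, sequence the whole genome again. If they still conflict, examine contamination and nuclear copies. Finally, look through the batch for the donor animal and a reciprocal exchange.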